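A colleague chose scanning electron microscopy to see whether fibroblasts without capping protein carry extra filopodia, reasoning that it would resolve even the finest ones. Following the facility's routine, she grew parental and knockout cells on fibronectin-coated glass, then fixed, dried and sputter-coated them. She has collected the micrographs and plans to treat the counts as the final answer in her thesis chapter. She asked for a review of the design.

The usual approach is to image cells on one reliable coating, and its flaw is that the coating can suppress the structures being counted. Fibronectin can drive these knockouts to accumulate stress fibers and focal adhesions without extra filopodia. Better resolution cannot recover protrusions that never formed.

The essential revision is to include weakly adhesive supports. She should grow the parental line and at least two independent clones on bare glass and poly-L-lysine alongside fibronectin, with equal serum and sparse seeding. Processing must be gentle, as every solution change can dislodge loose cells. She should then calculate the knockout minus parental count for each support and set the three differences side by side.

Companion samples are needed for light microscopy. Phalloidin and vinculin staining will show whether cells with few filopodia have dense fibers and oversized adhesions. Time-lapse recordings will separate extending filopodia from retraction fibers, which still micrographs cannot reliably do.

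Masking rests on a narrow evidence base and may not occur in her line. Until she checks, her conclusion applies only to fibronectin.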